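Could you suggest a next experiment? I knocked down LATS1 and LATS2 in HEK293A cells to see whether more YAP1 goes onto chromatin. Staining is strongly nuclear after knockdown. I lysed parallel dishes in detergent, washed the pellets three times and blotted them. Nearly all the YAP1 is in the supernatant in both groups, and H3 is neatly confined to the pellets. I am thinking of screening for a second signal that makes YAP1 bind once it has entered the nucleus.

Your YAP1 is nuclear in cells fixed intact but soluble in cells lysed unfixed. It may be washing out during extraction, and H3 binds too tightly to warn you. Ordinary fractionation often tracks nuclear YAP1 well and is the right default for localization, but this disagreement calls for crosslinking before you screen anything.

Use the reducible crosslinker DSP on intact cells. These amounts suit a 10 cm dish, and all buffers must lack reductant until the end.

1. Wash away the medium. Apply 6 mL of 1 mM DSP in PBS, diluted fresh from DMSO, for 30 minutes at room temperature.
2. Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes, and wash three times in PBS.
3. Extract with 400 µL of 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, containing RNase and protease inhibitors.
4. Pellet at 15,000 × g for 10 minutes at 4°C. Give five 400 µL PBS rinses, resuspend in PBS, and spin for 2 minutes at 10,000 × g.
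5. To test DNA dependence, briefly sonicate a duplicate pellet in 100 µL of the extraction buffer without guanidine. Add 2 mM CaCl₂ and micrococcal nuclease, titrated by DNA release on a gel. Digest for 30 minutes at 37°C, spin for 30 minutes at 20,000 × g, and keep both fractions. Expect about half the YAP1 to come free.
6. Briefly sonicate samples in LDS buffer with DTT and heat for 10 minutes at 70°C.

Load equal cell equivalents, checking that pellets keep H3 and lose actin. Labs report mixed results for unexplained reasons, and the evidence is largely qualitative, so process both groups without DSP too and stain matched cultures. If the knockdown effect appears only with DSP and follows your staining, extraction probably concealed it.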